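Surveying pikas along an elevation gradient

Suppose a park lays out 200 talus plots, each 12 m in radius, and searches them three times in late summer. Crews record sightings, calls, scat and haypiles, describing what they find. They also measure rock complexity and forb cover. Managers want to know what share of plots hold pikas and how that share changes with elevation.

Treating any sign as proof tends to overstate occupancy and can flatten the elevation effect. Old sign gets judged fresh, and neighbours' calls get placed inside. Errors of a few percent per sign can approach one false record in ten surveys of empty plots. Separating signs alone helps little, and discarding scat sacrifices what is often the most detectable evidence. Steps 2 and 3 matter most.

1. Keep a binary record for each sign, plot and survey. Score old sign and calls not clearly inside as zero.

2. Grade each detection by fixed rules. A confident sighting, fresh mucus-bound scat, or fresh scat with a fresh haypile in the same survey is unambiguous. Other fresh scat, lone haypiles and calls are ambiguous. Scat thus supplies both grades.

3. Give each plot a seasonal state z ~ Bernoulli(ψ), with logit(ψ) = a + b·elevation. Model sign s as y_s ~ Bernoulli(z·p_s + (1−z)·f_s), where p_s and f_s are its true and false detection probabilities. Set f to zero for unambiguous detections. These force z = 1 and allow the two rates to be distinguished.

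4. Give each sign logistic regressions for p and f, using few covariates, such as rock complexity for calls and forb cover for haypiles.

5. Fit by MCMC and run posterior predictive checks for each sign. Report overall detection, 1−∏(1−p_s), and overall false detection, 1−∏(1−f_s).

6. Refit with f at zero, with pooled signs, and with stricter confirmation, then compare occupancy and the elevation effect. Test the scat-plus-haypile rule especially, since it rests on expert judgment.

The model assumes that signs are independent given occupancy and that confirmations are always right. If confirmations are few, simplify it and vary the priors. Its accuracy has not been established against known field occupancy, and rates differ among regions, so estimate them locally.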